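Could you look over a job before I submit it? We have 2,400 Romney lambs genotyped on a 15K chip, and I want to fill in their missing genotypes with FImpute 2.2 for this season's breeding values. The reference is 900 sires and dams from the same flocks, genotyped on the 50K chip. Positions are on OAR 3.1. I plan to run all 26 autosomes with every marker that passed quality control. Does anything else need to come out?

Keep them all. FImpute can abort a chromosome during imputation to whole-genome sequence, where a few megabases may hold unusually many sequence variants and few array markers. Your reference is a 50K chip, so that excess of sequence variants never enters your files, and you have no reason to cut out a region.

Match the allele coding between chips, supply the pedigree and run the 26 autosomes as planned. For the routine accuracy check, withhold some reference animals, mask them to 15K and correlate their imputed genotypes with the real ones.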